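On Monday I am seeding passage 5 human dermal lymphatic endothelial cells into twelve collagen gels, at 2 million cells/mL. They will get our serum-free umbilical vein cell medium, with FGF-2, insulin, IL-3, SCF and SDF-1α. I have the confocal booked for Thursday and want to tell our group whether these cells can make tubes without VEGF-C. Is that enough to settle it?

You could wrongly conclude that they need VEGF-C, because that medium alone yields mostly cords that appear to disintegrate. Give half your gels 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin along with the factors, starting as soon as the collagen sets. These drugs oppose regression, and should allow branched tubes to open within 48–72 hours with neither VEGF-C nor phorbol ester. Refresh factors and drugs on Wednesday. Since the evidence comes from a single laboratory, check both groups for lumens in cross-section on Thursday.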